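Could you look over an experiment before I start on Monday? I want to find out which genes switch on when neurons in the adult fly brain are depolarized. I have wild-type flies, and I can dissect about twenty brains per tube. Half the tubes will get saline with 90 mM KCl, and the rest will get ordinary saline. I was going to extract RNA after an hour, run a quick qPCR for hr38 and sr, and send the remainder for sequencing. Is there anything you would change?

Yes, leave the brains in KCl for 90 minutes, then lyse them straight away. Hold the saline controls equally long. An hour works for optogenetic or thermogenetic firing, but KCl induces activity genes more slowly in dissected fly brains. On your schedule, expect hr38 to rise only two- to threefold, sr to barely move, and stress genes to make up most of your hits. The extra half hour should give a broader, stronger response. The best time is not firmly established, so compare 60, 90 and 120 minutes if you have spare brains.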